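Whenever several things add to one measurement, naming it after just one makes that one look too large.

Think of measuring a small tumour in a mouse's cheek. The caliper jaws close around muscle as well, so an almost tumour-free animal can seem to have a respectable lump. You need imaging to get a trustworthy starting size.

Or think of testing whether sludge microbes digest a polymer. Count all the carbon that leaves solution, and you include carbon that was never metabolised, probably fragments stuck to surfaces. You need oxygen uptake to support the claim. Both remedies get closer to the thing actually wanted.

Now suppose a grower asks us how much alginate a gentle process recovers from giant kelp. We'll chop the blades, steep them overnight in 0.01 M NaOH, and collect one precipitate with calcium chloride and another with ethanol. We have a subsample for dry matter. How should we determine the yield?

Notice that precipitation sorts by solubility, which different substances can share, so the harvest may exceed the target. A balance would be our calipers, and accompanying fucoidan and salts our muscle or uneaten carbon. We could promise the grower alginate that isn't there.

Sugar kelp gives grounds for that suspicion, though from few measurements. After such mild extraction, its calcium pellet can be mostly non-alginate, with fucose outweighing mannuronic acid, and may exaggerate yield tenfold. There's a further twist: alginate can slip past the calcium.

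So weigh and hydrolyse both washed precipitates. Measure fucose, mannuronic acid and guluronic acid by anion-exchange chromatography, correcting recovery against a known alginate. Multiply the two acids' combined mass by 0.907, divide by dry seaweed mass, and give the grower that yield for each fraction.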